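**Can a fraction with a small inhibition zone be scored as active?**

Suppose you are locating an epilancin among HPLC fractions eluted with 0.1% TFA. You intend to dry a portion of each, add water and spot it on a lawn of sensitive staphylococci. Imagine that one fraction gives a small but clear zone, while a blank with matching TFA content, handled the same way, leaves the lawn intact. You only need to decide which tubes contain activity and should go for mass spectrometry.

The intact lawn under the matched blank is the deciding detail. It shows that the solvent and acid do not account for the zone, so something else in that fraction inhibits growth.

Sample preparation becomes a concern when you want to know how potent an epilancin is. After purification with TFA, peptide that is only dried and redissolved in water gives misleadingly high MICs. Before reporting an MIC or ranking analogs, you would therefore freeze-dry it from 2 mM HCl three or more times, dissolve it in water and determine its concentration.

Here you need only a yes or a no. The quick preparation errs toward making the peptide look weaker, and this fraction clears the lawn despite that handicap. Recovering more potency would leave the verdict unchanged, while costing most of a week and part of the sample. The modest size of the zone is no reason to reject the tube, either. Score the fraction as active and send it for mass spectrometry without further treatment.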